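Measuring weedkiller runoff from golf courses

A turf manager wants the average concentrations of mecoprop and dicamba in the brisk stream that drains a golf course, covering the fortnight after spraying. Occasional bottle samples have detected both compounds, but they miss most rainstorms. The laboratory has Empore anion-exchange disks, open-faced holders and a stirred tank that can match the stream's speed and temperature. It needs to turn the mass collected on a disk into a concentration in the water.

Most people would first expose the disks bare for the whole fortnight, because bare disks collect faster. In fast water, however, they can start losing structural integrity after about seven days, leaving them difficult to handle or process at all. No extract cleanup repairs that. Keep bare disks for presence-or-absence checks of one to four days. The one-week limit rests on narrow evidence and its cause is unknown, so try spares in your stream before trusting anything longer.

For this job, cover each disk with a 0.2 µm polyethersulfone membrane and calibrate the whole assembly.

1. Soak the membranes in methanol overnight and rinse them. Condition the disks with acetone, methanol, water, 1 M sodium hydroxide and water, and keep them wet.
2. Measure recovery from spiked, dried disks, eluting with 10 mL of 9:1 ethyl acetate/acetic acid. Acids with a pKa near 2 may recover poorly. Evaporate all the acetic acid before methylation.
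3. Expose assemblies to spiked stream water and remove replicates at intervals. Replace the water before they clear about 10% of its volume, measuring concentrations before and after each change.
4. Fit each compound's mass to M(t) = M∞(1 − exp(−kt)), where M∞ is the equilibrium mass and k is the rate constant. The half-time is ln(2)/k.
5. Regress mass on time up to the half-time. Divide the slope by the mean water concentration to obtain the sampling rate, Rs.
6. Deploy replicates for t days and calculate the average concentration as M/(Rs × t). Note each disk's condition and check replicate agreement.

Covered disks can survive a fortnight, yet some compounds reach half of equilibrium in only six days. Go beyond the half-time only if later calibration points barely alter the slope. Otherwise, split the fortnight into consecutive deployments, because flattening uptake makes the formula underestimate a steady concentration.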